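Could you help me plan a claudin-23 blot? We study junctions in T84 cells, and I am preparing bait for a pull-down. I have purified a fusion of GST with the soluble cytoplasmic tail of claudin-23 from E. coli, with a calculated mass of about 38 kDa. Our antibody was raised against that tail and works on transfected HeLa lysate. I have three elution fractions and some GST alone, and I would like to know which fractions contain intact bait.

You can use a standard gel and judge the bait by its calculated mass. Size becomes an unreliable guide with full-length claudins in epithelial cells, where assemblies can survive SDS and native claudin-23 may appear near 130 kDa. That situation calls for identification by knockdown. Your construct carries only the soluble tail, without the membrane-spanning and extracellular regions through which claudins assemble. GST dimers separate in hot SDS buffer, so expect about 38 kDa.

1. Measure the protein concentration of each fraction. Mix aliquots with reducing Laemmli buffer and heat them at 95 °C for five minutes.
2. Prepare two 12% gels, each with a ladder, the three fractions and GST alone. Load 1 to 2 µg per lane on the first and about 20 ng on the second. Add your HeLa lysate to the second as an antibody control.
3. Stain the first gel with Coomassie. Look for a dominant band near 38 kDa, clearly above free GST at about 26 kDa.
4. Transfer the second gel, block the membrane and probe with the tail antibody at your usual dilution. The fusion should react and GST alone should not. The HeLa control should appear near 32 kDa.
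5. Compare the stain with the blot. Bands between 26 and 38 kDa usually indicate shortened fusion protein, and some may have lost the epitope. Judge the intact proportion from the stained gel.
6. Pool the fractions dominated by full-length fusion. If breakdown is extensive, repeat the purification quickly in the cold with protease inhibitors.
7. Remove free glutathione by dialysis or desalting so that the bait can bind fresh beads, then measure the concentration again and freeze aliquots.

An antibody-reactive band of the expected size that dominates the stained lane is enough to proceed. Use an equal molar amount of GST alone as the negative control in your pull-down.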